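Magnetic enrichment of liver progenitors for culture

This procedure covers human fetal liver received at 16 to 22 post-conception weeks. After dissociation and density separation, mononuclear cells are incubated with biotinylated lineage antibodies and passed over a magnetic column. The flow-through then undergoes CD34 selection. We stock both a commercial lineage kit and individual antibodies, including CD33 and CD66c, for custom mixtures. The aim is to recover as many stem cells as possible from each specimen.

1. Read the cocktail's antibody list, and leave out CD66c and CD33, changing kits if necessary. Although sold as myeloid markers, each can bind a large share, perhaps a majority, of CD34+ cells in this tissue. The column may therefore retain stem cells.

2. Before adopting any mixture, stain an undepleted aliquot with each lineage antibody in a separate color, alongside CD34, CD38, CD45RA, CD90 and CD49f. Pooling would conceal which antibody causes a loss.

3. Use Fc block, fetal fluorescence-minus-one controls and adult blood mononuclear cells as a brightness reference. Tidy separation in blood does not establish specificity in liver.

4. For every donor and antibody, divide the number of labeled CD34+CD38−CD45RA−CD90+CD49f+ cells by all cells of that phenotype. Admit the antibody only when this predicted loss is negligible.

5. Count those cells before and after a small column run, because high final purity can hide poor recovery.

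6. Repeat the check whenever clones change. Existing evidence is narrow, supplies no reference percentages and leaves engraftment by CD66c-positive cells untested.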